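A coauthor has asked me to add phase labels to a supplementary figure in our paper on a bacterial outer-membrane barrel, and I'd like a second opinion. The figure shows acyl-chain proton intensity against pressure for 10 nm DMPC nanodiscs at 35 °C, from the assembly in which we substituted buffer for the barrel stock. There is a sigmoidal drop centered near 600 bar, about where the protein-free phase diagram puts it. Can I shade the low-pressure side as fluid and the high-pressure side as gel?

Yes, shade it that way. What settles it is that this assembly received buffer, so there is no barrel in these bilayers. Protein-free diagrams become misleading when lipids have to pack around an inserted protein. That can hold off gelation for another 600–650 bar, similar to heating by about 10 °C, and probably leaves a disordered layer two lipids deep around the protein. None of that applies to the sample you plotted.

At ten degrees above the melting temperature, the usual slope of 60 bar per degree predicts about 600 bar, in agreement with your curve. Fit a sigmoid and mark its inflection as the midpoint. Label the strong-signal plateau as fluid and the weak-signal plateau as gel, and blend the shading across the drop to show the transition's width.

In the caption, give the lipid, disc diameter, temperature and equilibration time, and state that the discs were assembled without the barrel. Any figure showing barrel-containing discs should take its shading from that sample's own lipid curve.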